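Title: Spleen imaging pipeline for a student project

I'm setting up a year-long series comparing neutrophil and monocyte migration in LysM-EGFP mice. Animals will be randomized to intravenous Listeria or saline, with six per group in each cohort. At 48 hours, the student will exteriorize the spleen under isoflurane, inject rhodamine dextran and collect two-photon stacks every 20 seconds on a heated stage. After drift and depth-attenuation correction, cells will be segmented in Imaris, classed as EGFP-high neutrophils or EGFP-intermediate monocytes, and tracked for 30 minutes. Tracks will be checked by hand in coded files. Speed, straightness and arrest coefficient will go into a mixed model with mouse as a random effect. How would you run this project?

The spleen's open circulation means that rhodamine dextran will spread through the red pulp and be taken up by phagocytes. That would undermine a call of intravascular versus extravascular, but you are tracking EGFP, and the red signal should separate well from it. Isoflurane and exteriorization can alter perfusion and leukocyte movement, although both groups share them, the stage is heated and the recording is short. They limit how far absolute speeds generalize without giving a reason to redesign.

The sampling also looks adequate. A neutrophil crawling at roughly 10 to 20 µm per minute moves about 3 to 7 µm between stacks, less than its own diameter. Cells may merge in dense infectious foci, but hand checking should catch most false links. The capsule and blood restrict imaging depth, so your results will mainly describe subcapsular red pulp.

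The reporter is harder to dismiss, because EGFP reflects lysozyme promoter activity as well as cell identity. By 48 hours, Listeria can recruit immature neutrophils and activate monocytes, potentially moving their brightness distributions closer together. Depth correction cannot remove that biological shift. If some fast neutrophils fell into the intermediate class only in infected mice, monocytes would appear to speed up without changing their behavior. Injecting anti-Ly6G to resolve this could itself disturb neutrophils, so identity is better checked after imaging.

Is there any reason to assume that the resting distinction survives at 48 hours? The spleen is a main site of this infection, and many of its myeloid cells will by then be newly recruited or activated. Either dimmer neutrophils or brighter monocytes could close a gap that is only severalfold to begin with. Clean separation in saline mice would say nothing about this, and no threshold can divide peaks that coincide. I would therefore treat brightness as unreliable in infected animals unless shown otherwise.

Before starting the series, I would run flow cytometry on saline and 48-hour infected spleens at identical settings. Among CD11b-positive cells, define neutrophils as Ly6G-positive and monocytes as Ly6G-negative and Ly6C-high, then compare their EGFP distributions. Unless they clearly separate in the infected mice, the student should drop the brightness classes and report tracks from both groups as myelomonocytic cells, making no claim about either subset from EGFP alone.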